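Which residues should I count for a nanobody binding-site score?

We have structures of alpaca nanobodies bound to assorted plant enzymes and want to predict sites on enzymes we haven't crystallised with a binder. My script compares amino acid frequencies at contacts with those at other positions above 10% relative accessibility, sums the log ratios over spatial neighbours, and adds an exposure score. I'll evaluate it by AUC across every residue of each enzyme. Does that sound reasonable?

Your 10% cutoff removes the core from training, yet your AUC still counts it. Summed log ratios get much of their power from surface-versus-core composition, which that cutoff largely erases. The exposure score won't fully replace it, probably because regional composition carries information that geometry misses. Rebuild the table as log[p_contact(a)/p_background(a)], with all non-contact residues, buried ones included, in the background. Keep exposure as a small tuned addition. The size of the benefit for nanobodies is uncertain, so run both tables on identical homology-split folds and filter only if that wins.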